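Sixteen clusters of simulated probe molecules is the score at which the program FTMap marks a promising drug pocket in soluble proteins. Many real receptor pockets score less, probably because rival sites take probes and neighboring spots split the rest. A benchmark from one class misjudges another, and ranking within each structure serves better.

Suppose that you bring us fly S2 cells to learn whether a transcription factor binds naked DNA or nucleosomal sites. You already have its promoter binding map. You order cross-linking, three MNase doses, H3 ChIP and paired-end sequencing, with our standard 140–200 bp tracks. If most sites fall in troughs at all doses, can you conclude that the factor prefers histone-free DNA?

Your classification rests on a benchmark set by ordinary particles. Whenever failing such a benchmark is read as absence, atypical positives get filed among the negatives.

Our length window corresponds to the sixteen clusters, and fragile nucleosomes to the low-scoring pockets. MNase cuts them below the window even at the lowest dose, and roughly a quarter of expressed fly promoters carry such particles. You could therefore overstate the factor's preference for naked DNA. A wider window leaves the short pieces buried under intact nucleosomes, so they need judging among their own kind.

Ask us to keep fragments under about 140 bp and deliver them as separate tracks, each normalized to that digest's short-fragment total. Keep the H3 ChIP, since otherwise the factor's own footprint could supply the signal. Then inspect your sites in the lightest digest. Where a short-fragment peak occupies the trough and diminishes at heavier doses, classify the site as carrying a fragile nucleosome.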